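In proliferating normal human fibroblasts fixed 2 h after 10 Gy, cells scored as G1 can show RAD51 foci because they were irradiated before division and then passed through mitosis. Anyone who assigns phase only at fixation will mistake this carry-over for a response to damage inflicted in G1. Do not count on the G2 checkpoint to prevent it. The parents may be G2 cells that escape arrest or cells already in mitosis.

In any dividing culture, a marker such as CENP-F reports the phase at fixation, which need not be the phase at irradiation. Calibrating the marker does not recover that history, and a short EdU label misses cells already past S phase.

Run a parallel culture with 50 ng/mL nocodazole, added 1 h before irradiation and kept present until fixation 2 h after it. Stain for CENP-F and RAD51, and compare G1 nuclei with those in unblocked cells, including vehicle and sham controls. For a few extra coverslips, the block removes carry-over, and in these fibroblasts it can leave no detectable RAD51-positive G1 cells.

This is known to hold in γ-irradiated CCD-34Lu lung fibroblasts at that dose and time. Other cells or longer recoveries may change how many damaged cells divide, so do not dismiss G1 foci as inherited without testing. In a similar system, include the block by default, starting at the same concentration. For long recoveries, where prolonged mitotic arrest itself causes damage, try live tracking first.

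In the same experiment, confirm that nocodazole eliminates anaphases and telophases and leaves S/G2 RAD51 foci intact. If either check fails, try another mitotic inhibitor or live tracking. If early S cells or cells slipping out of arrest could pass for G1, try keeping EdU present throughout and scoring only EdU-negative, CENP-F-low, 2N nuclei.

A calibrated phase marker is enough when the culture is verified as nondividing, when you fix immediately after a brief exposure and exclude mitotic figures, or when you only need to know how much damage G1 cells contain, whatever its origin.

Otherwise, let the verified block decide. If the G1 signal vanishes, treat it as carry-over and keep the block in later experiments. If it is unchanged, carry-over is negligible under your conditions. If it falls partly, attribute at most the remainder to G1.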